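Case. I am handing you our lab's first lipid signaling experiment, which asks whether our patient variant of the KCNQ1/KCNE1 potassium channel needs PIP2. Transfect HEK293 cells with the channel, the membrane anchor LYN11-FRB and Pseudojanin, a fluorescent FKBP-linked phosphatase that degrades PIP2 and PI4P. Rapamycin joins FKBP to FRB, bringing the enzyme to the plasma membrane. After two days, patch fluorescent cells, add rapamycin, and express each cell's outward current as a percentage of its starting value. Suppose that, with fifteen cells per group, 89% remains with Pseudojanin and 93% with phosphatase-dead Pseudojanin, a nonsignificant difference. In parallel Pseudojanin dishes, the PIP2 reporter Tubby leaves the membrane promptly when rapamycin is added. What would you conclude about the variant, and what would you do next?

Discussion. Taken at face value, 89% against 93% suggests that the variant works without PIP2. That reading requires both that the lipid fell and that the measured current came from the channel.

Inactive rapamycin or failed recruitment is unlikely, since Tubby leaves the membrane promptly. Some patched cells might lack the anchor, but hardly most of fifteen if the parallel dishes respond. Tight binding of residual PIP2 is harder to dismiss, because KCNE1 is known to increase the channel's apparent affinity greatly. Even that would mean resistance to this depletion, with the lipid still required.

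The identity of the current is less secure. Cells were chosen for phosphatase fluorescence, which does not demonstrate working channels, and HEK293 cells are known to have native outward potassium currents. A patient variant may conduct very little. Moreover, Pseudojanin is catalytically active throughout the two days, since rapamycin only relocates it. Chance encounters with the membrane could lower the lipids enough to suppress the channel before recording begins, although results on this differ between labs. Tubby's initial presence at the membrane argues against complete depletion, but does not show that enough remained for this variant, especially in bright cells picked for patching.

In either case, the starting current would be largely background, and would barely respond to rapamycin. Expressing it as a percentage hides the problem, because a tiny native current and a large channel current both start at 100%. A variant unusually sensitive to PIP2 loss could thus appear indifferent to it. This is a real risk, although the percentages cannot show whether it happened.

What can be said confidently is that PIP2 independence has not been established. The next step is to reopen the raw traces and compare starting current densities between active and dead enzyme groups, looking for the slow activation and tail currents characteristic of KCNQ1/KCNE1. Their absence only with active enzyme would indicate suppression before rapamycin, while absence in both groups would mean the channel was never tested. If both show robust channel currents, repeat alongside wild type, whose current must fall before the variant can be called resistant.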